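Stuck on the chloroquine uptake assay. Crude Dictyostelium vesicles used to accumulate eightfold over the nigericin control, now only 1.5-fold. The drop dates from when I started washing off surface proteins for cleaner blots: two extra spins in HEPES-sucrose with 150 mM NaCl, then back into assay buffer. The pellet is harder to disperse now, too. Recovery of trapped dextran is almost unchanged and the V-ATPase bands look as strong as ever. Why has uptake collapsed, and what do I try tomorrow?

My best bet is the 150 mM NaCl. Above roughly 25 mM monovalent salt, Dictyostelium vesicles can clump and lose the acidity that drives chloroquine uptake, probably because internal protons exchange for sodium while the pump is idle in the cold. ATP may not restore it. Salt sensitivity varies between labs, so confirm it with the test below.

The extra pelleting and resuspension could also be responsible, since membranes can retain dextran yet leak protons. Much of the V-ATPase sits on contractile vacuole membranes, whose damage dextran would not reveal.

Next, the salt may have inactivated the pump or removed something it needs. Strong bands show presence rather than activity, and only V1 bands tell you that the catalytic head stayed on. Sodium carryover could also dissipate the gradient during the assay.

Tomorrow, split one preparation four ways: unwashed on ice, spun twice without salt, exposed to salt then spun twice, and unspun with NaCl added at the expected carryover. Assay equal dextran amounts, each with its nigericin control. Loss without salt implicates handling, loss only after salt washing implicates the salt, and loss in the last sample implicates carryover. If needed, measure concanamycin-sensitive ATPase activity: normal activity with poor uptake indicates a leak.

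The practical fix is to assay unwashed vesicles promptly and salt-wash only the blot aliquot. Keep uptake samples in 20 mM HEPES-Tris at pH 7.3 with 210 mM sucrose and under about 25 mM monovalent salt throughout. If you need washed vesicles for uptake, spin once onto a dense sucrose cushion and collect them gently with a cut tip, or use a gel filtration column, both in that buffer.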